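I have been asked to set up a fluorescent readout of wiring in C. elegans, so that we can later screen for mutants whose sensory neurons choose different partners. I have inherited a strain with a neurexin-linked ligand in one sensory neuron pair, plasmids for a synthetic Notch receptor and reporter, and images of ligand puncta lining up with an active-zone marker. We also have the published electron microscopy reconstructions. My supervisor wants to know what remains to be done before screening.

I am tempted to call the ligand finished, but those images only tell me where most of it sits. Fly neurexin fusions can look just as convincing and still switch on unconnected neurons, apparently at ordinary membrane contacts. In a tightly packed nerve ring, I could end up screening for changes in who touches whom.

What I need most is a set of wrong answers. From the reconstructions, I will pick neurons that touch my donors but consistently receive no synapses from them, plus some established partners. Both sets get tagged receptor and a membrane reporter, and I will verify receptor expression so that darkness means something.

I will make synaptobrevin and syndecan fusions too, since those can be selective in flies. That evidence is limited and other labs' findings vary, so I must check all three in worms.

For each, I will count labeled non-partners against siblings that express no ligand. Any excess rules that fusion out. I will keep one that also reliably finds true partners, retesting if I increase its dose.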